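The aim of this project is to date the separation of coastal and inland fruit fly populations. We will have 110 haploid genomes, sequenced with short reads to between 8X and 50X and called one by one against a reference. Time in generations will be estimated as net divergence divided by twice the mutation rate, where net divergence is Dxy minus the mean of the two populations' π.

Incompletely called sites in such genomes carry a disproportionate share of variation. Demanding calls from everyone would therefore distort the date's inputs, even while weakening their dependence on depth.

We will quality-mask genomes individually and compute differences per site called in each pair, counting invariant sites. Within-population and reference distances will be plotted against depth, with and without the completeness filter, which we will reject if either falls. Because shallow genomes understate distance, we will date the split using genomes deeper than the point where the unfiltered curve levels off.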